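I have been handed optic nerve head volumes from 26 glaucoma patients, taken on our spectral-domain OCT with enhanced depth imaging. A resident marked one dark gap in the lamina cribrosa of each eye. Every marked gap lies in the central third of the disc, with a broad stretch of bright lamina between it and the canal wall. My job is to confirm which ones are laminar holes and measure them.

What could give me a false hole? Noise, vessel shadows and ordinary pores could. I also think of scleral birefringence, which changes the light's polarization so that conventional OCT shows intact tissue as dark. That produces a band where the lamina meets the sclera, and an apparent disinsertion there would need polarization-independent imaging or a caveat.

These gaps, though, are all central, with bright lamina separating them from the sclera. A band at the border would not explain any of them, so the existing scans and ordinary grading will do.

I will fix the minimum defect size before looking, so that I do not count normal pores, and keep myself masked to the visual fields. For each mark, I will check that the anterior laminar surface is interrupted on adjacent B-scans and find the same spot en face. Then I will look above it for a vessel that could cast a shadow. Gaps that pass get their diameter and depth measured, and once a second reader agrees, I will report them as laminar holes.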